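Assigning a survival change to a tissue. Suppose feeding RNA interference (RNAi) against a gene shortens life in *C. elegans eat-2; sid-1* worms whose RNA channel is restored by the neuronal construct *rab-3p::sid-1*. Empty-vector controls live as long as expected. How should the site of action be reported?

The detail that matters is *rab-3p::sid-1*, which makes this strain's intestine respond to RNAi too. Feed RNAi against intestinal *elt-2*, or empty vector, from hatching to the strain, its unrescued parent and an RNAi-competent strain. The competent strain must grow poorly on *elt-2* and the parent normally. Poor growth in yours then shows gut knockdown. Passing leaves late leakage open, so next try comparing gut reporter silencing with the parent at assay ages, allowing for autofluorescence and ensuring signal remains. Report "neurons, intestine or both" until the gut is excluded.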